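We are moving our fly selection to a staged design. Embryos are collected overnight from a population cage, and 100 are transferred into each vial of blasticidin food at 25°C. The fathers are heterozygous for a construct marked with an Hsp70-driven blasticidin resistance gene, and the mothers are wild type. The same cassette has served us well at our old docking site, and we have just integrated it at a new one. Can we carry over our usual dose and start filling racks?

Check first whether the new insertion needs heat shock. Basal Hsp70 activity can provide enough blasticidin resistance at one site and too little at another, probably because expression differs between sites. Your usual dose could therefore kill carriers, and simply reducing it could let non-carriers through.

1. Dry vials containing 8 mL of food overnight, and poke about 20 holes three-quarters deep. Add 160 µL of aqueous blasticidin at 50 times the final concentration, and wait 48 hours. Cover doses above and below your usual one, and include water alone.
2. Seed equal numbers of embryos from either the new cross or your non-carrier background. Use four vials for every combination of parentage, dose and heat treatment.
3. Keep the unheated set at 25°C. Give the other set 30 minutes in a 37°C water bath, three-quarters submerged, 24 hours after seeding and again on days 3, 5 and 7. Return them to 25°C each time.
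4. Count emerging adults through day 21.
5. Divide each drug yield by the vehicle yield for the same parentage and heat treatment. This keeps deaths caused by heat from being blamed on the drug.
6. Find the lowest dose that leaves no background survivors while the cross gives about 50% relative survival. Confirm by PCR that those survivors are carriers.

If unheated vials meet that standard, fill your racks without heating. If only heated vials do, make the four shocks part of the routine. If both fall far short, suspect excess drug or inadequate induction.

Evidence on site effects is limited, and this schedule is a workable one for vials started with mating pairs, with no guarantee that it is optimal for transferred embryos. Compare your heated and unheated vehicle vials to see how well they tolerate it. Rear any flies intended for behavioural assays without drug or heat shock.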